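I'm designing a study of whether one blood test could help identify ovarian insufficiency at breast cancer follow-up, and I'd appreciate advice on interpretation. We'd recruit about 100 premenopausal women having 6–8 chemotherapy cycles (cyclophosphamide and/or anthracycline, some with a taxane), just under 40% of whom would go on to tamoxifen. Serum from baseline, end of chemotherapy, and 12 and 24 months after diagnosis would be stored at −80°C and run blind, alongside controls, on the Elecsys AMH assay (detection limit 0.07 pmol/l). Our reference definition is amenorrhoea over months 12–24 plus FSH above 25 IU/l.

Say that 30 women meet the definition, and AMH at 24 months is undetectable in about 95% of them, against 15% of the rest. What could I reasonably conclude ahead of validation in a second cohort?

I'll start where AMH is made, in the granulosa cells of small growing follicles. Chemotherapy destroys many of these, but by month 24 surviving primordial follicles have had roughly 18 months to replace them. Could tamoxifen alter their output enough to create this result? It would have to push measurable concentrations below 0.07 pmol/l, and mainly in the women meeting the definition. Any effect on AMH is likely to be modest, moving only women already near that limit, so I can't see it producing 95% against 15%.

From the follicle, AMH passes into blood, serum and the freezer. It keeps well at −80°C, and any small handling loss should affect both groups alike. At the analyser, the output of a few remaining follicles can fall below detection while still supporting occasional periods. That would explain some of the 15%, and is a real limit of the test.

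Finally, the number is compared with the reference. Tamoxifen can cause amenorrhoea and lower FSH, so a few women with depleted ovaries might miss the FSH cutoff and count as false positives. I'd show the results by tamoxifen use, but I'd expect this to shift specificity somewhat without overturning the association.

With about 28 or 29 of 30 cases and 10 or 11 of the other 70 testing undetectable, I'd conclude that undetectable AMH at 24 months is a promising, sensitive marker of ovarian insufficiency as you define it. Sensitivity is about 95% (roughly 80–99%) and specificity 85% (roughly 75–92%). At this prevalence, negative predictive value is about 97–98% and positive predictive value about 73%. Detectable AMH therefore argues strongly against insufficiency, while about one in four women with undetectable AMH won't meet the definition. That justifies validation at the same cutoff, but doesn't establish earlier prediction, permanent menopause or that contraception can stop.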